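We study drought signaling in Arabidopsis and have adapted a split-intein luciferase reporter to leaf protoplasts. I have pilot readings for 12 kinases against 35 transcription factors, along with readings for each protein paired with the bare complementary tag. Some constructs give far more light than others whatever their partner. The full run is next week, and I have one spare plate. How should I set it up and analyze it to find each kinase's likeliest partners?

Spend the spare plate on about 80 pairs that should not bind. Combine your kinases and transcription factors with unrelated proteins, from dim constructs to bright ones. Measure them in the same experiment as the candidates, some known binders and all tag-only controls.

Call the pair reading S and its two tag-only readings B and P. The tempting ratio S/(B × P) assumes that tenfold more product brings tenfold more background. If it brings only fivefold more, each tenfold step halves the ratio, and your best-expressed partners sink unfairly.

Let the negatives tell you the real relationship. Using only them, regress log10 S on log10(B × P) to obtain intercept α and slope β. Sort each kinase's partners by log10 S − α − β·log10(B × P), and pursue those exceeding the negatives' 95th percentile. Mark candidates whose products fall beyond the negatives' range.

Evidence for this approach is narrow and may not transfer to protoplasts. Keep some negatives out of the regression and check that their scores show no trend or curve with expression. Also see whether known binders separate better than under the ratio.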